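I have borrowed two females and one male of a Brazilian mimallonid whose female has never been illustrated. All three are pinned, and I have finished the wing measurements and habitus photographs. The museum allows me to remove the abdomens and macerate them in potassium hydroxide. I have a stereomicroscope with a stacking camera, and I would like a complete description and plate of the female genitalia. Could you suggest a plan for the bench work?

Take your first publishable photographs while the terminalia are still retracted and uncleaned. Female mimallonids may have pouches beside the papillae anales containing loose setae, apparently received from the male. These resemble dirt, and extension alone can push most of them out. If you clean, extend and then photograph, a full pouch may appear almost empty on your plate.

1. Start with the male. Look for thick, easily shed setae at his valve bases, in membranous pockets and in any fluid that has held him. Photograph them with little handling.
2. Ease each macerated female abdomen into its own clean dish of water or dilute ethanol. Use separate tools for the male.
3. Before any brushing, squeezing or flushing, take submerged, focus-stacked dorsal and ventral photographs. Remove only scales that obstruct the view.
4. Note each pouch's position and fullness, stating whether left means the animal's or the image's.
5. While the segments are soft, extend them slowly under the microscope with rearward brush strokes. Save whatever emerges in labeled microvials, one per side.
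6. Repeat both views and compare them with the first set for losses. You need the extended state to show how the pouches relate to the apophyses posteriores.
7. Compare the saved setae with the male's and the female's own in length, thickness and shape. Look for sockets suggesting that they grew in the pouch.
8. Now clean, stain lightly and take the final images, sparing any sacs on the apophyses. Store the preparation in glycerol with its saved contents.

Describe the pouch walls separately from their contents, checking both sides before reporting asymmetry, and publish both states if they differ. These precautions rest on very little evidence, so your paired images are the check on whether loss occurred. Matching setae suggest transfer, but do not establish function, number of matings or conspecificity.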